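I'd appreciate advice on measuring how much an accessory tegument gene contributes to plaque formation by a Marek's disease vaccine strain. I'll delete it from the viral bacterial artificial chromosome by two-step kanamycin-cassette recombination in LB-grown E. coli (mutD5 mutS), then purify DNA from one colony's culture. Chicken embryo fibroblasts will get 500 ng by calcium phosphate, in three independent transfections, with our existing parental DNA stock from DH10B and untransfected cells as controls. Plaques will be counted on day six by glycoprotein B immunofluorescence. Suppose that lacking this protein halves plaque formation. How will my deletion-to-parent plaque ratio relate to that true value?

The ratio measures the gene's contribution only if the two DNAs are otherwise equivalent. Calcium phosphate, fibroblasts and staining are shared, so their effects should largely cancel. Purification and storage can break a large BAC, and different preparations could differ appreciably in infectivity in either direction, although matched preparation readily controls this.

The bacterial host does more than carry the DNA. The mutD5 allele cripples polymerase III proofreading, especially in rich medium such as LB, and mutS removes mismatch repair. At a rough rate of one mutation per million bases per generation, a 180 kb BAC passing through 50 to 100 generations would collect around ten to twenty mutations. Much of the genome encodes proteins needed for replication or spread, so damage is likely. Kanamycin and BAC selection do nothing to preserve those functions.

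Picking one colony fixes the mutations already present, and its expansion adds more. All three transfections therefore repeat the same defects, which the DH10B parental stock escaped. Junction PCR and restriction digests would probably look normal.

The measured ratio will most likely fall below the true 0.5, possibly to zero, exaggerating the gene's contribution or making it appear essential. The size of the error depends on the colony picked. The deletion should be rebuilt from the parental stock in a repair-proficient recombineering strain such as GS1783, sequenced in full, and compared with parent and revertant DNA prepared alongside it. Moving the mutator-derived BAC into DH10B would only preserve its mutations.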